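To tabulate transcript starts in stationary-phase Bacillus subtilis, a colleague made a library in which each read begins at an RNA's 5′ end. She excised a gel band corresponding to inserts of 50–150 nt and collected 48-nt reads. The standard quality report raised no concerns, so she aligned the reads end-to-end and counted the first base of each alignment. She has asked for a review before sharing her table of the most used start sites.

The table is not ready, because it assumes that every insert fills a read. Short fragments can survive a gel cut in such numbers that roughly half the reads contain 3′ adapter. Her aligner rejects reads with more than a few adapter bases, and standard quality reports can overlook custom primer tails.

She should search the raw file for her actual adapter, trim it from the 3′ side only, and realign all reads with their lengths recorded. Leftover reads should be matched exactly by their 5′ prefixes, dropping one base per round until they match or reach 14–16 nt. That floor matters because a 12-base sequence has about 0.5 chance matches in this genome, whereas a 14-base sequence has about 0.03.

The revised table needs separate, strand-specific columns for full-length reads, adapter-confirmed short inserts and other rescues. Sites that mainly yield short products could be nearly absent from her present version, and one combined column would hide their difference. Finally, the extra alignments should roughly equal the number of adapter-bearing reads of mappable length and should cluster at known starts.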